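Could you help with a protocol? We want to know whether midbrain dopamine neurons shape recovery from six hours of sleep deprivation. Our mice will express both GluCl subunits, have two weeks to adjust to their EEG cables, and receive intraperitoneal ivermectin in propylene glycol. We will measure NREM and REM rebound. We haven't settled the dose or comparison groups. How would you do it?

People usually fret about the cables disturbing sleep, but two weeks of habituation should cover that. I would concentrate on the fact that you are inferring what cells do from what a drug does. If the drug can reach your measurement by another path, the cells are assigned that effect as well. Microscopists face this with mirin, which stops a nuclease from destroying reversed DNA replication forks. It possibly encourages reversal too, so counting the extra forks can exaggerate how many were being destroyed.

Ivermectin has such a path to sleep. At 10 mg/kg, it keeps mice awake at the expense of NREM and REM even without a working channel. A blunted rebound might then persuade you that recovery needs these neurons. You can't simply go very low, either, because 2.5 mg/kg leaves sleep unaltered with both subunits present. The evidence is thin, but 5 mg/kg reduces these cells' activity without detectably changing control sleep.

Start there, and prepare controls with the same surgery and only the β subunit. Check their sleep over a baseline day and at least two days after dosing. In two-subunit mice, confirm silencing on day two with c-Fos and a dopamine cell marker. A dose that spares ordinary sleep might still alter recovery, so put both groups through deprivation after vehicle and then after ivermectin, at matching circadian times. Attribute to silencing only the difference between the groups' changes in rebound.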